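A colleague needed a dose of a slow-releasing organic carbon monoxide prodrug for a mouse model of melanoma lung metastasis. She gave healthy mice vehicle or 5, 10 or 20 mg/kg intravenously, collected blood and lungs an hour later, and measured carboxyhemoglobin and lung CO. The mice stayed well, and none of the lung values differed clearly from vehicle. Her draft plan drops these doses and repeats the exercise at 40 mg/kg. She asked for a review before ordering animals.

Keep the original doses in contention, because nothing measured so far shows whether they slow metastasis. Headspace gas chromatography reports all the CO in a lung, including an endogenous pool probably bound to hemoproteins. Expect roughly 8–9 pmol/mg without treatment, with a standard deviation of 1–2. An effective dose can add too little, too briefly, to stand out. Escalating until the number moves risks choosing far more drug than is needed.

The next animals should go into a response pilot.

1. Use the healthy mice for tolerability and carboxyhemoglobin only. Carboxyhemoglobin can stay below 3% at an effective dose.
2. Treat tumor-bearing mice for two to four weeks, starting with about six per group. Pair each dose with its matched CO-depleted product, which separates the effect of CO from that of the remaining molecule.
3. Compare schedules concurrently at equal weekly totals, such as 5 mg/kg three times against 15 mg/kg once.
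4. Image weekly. Fit log(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations, clustered by mouse. Code prodrug as 1 and depleted product as 0, so that a negative d means slower growth.
5. Decide beforehand how much slowing matters. Advance the lowest tolerated dose that achieves it and has a 95% confidence interval for d wholly below zero.
6. Check the result with lung histology and a downstream marker such as nuclear SP1. The marker is only supporting evidence, since it is not validated for choosing doses.

Little is known about doses below 5 mg/kg, so she should add a lower arm if she wants the minimum. Her lung CO values can be reported descriptively. They should influence dose selection only if she first shows that they track response in this model.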